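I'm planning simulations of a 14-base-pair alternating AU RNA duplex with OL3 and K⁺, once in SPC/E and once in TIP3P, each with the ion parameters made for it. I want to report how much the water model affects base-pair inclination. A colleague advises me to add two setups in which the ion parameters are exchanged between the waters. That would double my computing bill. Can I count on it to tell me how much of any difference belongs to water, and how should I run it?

Yes. The exchange separates the two contributions to within your sampling noise, and it also shows whether they depend on each other. Your original pair cannot do that, because water and ions change together.

In an alternating CG duplex with OL3 and K⁺, the SPC/E setup gives about 1–2° more inclination, and much of that comes from the ion parameters. Expect generally higher inclination from the SPC/E setup in your AU duplex too, but do not assume that ions dominate there.

Start with replicates of your two matched setups. If their gap is no larger than the replicate spread, you have nothing to explain and can save the extra cost. For a larger gap, add SPC/E with the TIP3P ions and TIP3P with the SPC/E ions. Keep box size and ion numbers the same in all four, since otherwise you introduce another difference along with the parameters.

A workable length is 1 μs per run. Drop the two terminal base pairs at each end and average inclination over your central ten. Count K⁺ within about 3.5 and 6.3 Å of the RNA as well, to see whether binding follows the ion set.

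Write I(w,p) for mean inclination in water w with ion set p, using S for SPC/E and T for TIP3P. The ion swap in SPC/E gives I(S,S) − I(S,T), and the swap in TIP3P gives I(T,S) − I(T,T). Their mean is the average ion effect. Subtract it from I(S,S) − I(T,T) to get the average water effect.

If inclination stays with the water model whichever ions are present, report a water effect. If it follows the ion set, report an ion effect. If it falls in between, or the two swaps disagree beyond noise, credit both.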